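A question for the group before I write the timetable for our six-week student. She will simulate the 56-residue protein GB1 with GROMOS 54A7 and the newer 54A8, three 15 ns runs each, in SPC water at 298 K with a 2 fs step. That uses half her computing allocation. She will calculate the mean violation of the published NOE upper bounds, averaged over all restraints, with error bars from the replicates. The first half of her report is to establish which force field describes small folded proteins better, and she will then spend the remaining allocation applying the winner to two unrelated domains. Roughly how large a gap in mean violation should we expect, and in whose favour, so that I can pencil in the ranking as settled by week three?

A newer force field invites the expectation of a better score, but that depends on what changed. GROMOS 54A8 mainly recalibrates the nonbonded parameters of charged groups, retaining the backbone torsions and hydrocarbon parameters of 54A7. With water, temperature and time step shared, the comparison chiefly tests charged side chains and termini.

GB1 has plenty of charged residues, so a difference is conceivable. However, they lie mostly on the surface, while NOE restraints mostly report local geometry, secondary structure and core packing. Averaging over all restraints dilutes the few sensitive distances among many that both models satisfy. Upper bounds also register nothing until they are exceeded, and the usual inverse-power distance averaging forgives occasional excursions.

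Altered electrostatics could produce a large gap by destabilising the fold, but GB1 is very stable at 298 K, and 15 ns runs from the experimental structure will probably remain close to it under either model. Nor are the replicates likely to rescue a small gap. With three runs each, the 95% interval on the difference extends about 2.3 run-to-run standard deviations either way, and a single loop or side-chain rearrangement could decide the order. Spending the remaining allocation on longer runs would improve sampling without making the score more sensitive to the changed parameters. Even a resolved difference would describe one protein rather than small folded proteins generally.

The expected gap is therefore near zero, as a rough judgement a few thousandths of a nanometre or less, comparable to replicate scatter and in neither model's predictable favour. Confidence is high that no defensible ranking will emerge, and lower on the exact magnitude. The timetable should list week three as a check that both force fields maintain GB1, with a tie as the expected result, and divide the remaining allocation between both force fields on the two other domains.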